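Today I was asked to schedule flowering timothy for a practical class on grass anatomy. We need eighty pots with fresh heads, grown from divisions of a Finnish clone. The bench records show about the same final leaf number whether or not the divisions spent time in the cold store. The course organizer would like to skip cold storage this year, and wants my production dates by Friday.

The class needs heads, and these records only tell me about leaves. Timothy can finish with similar counts whether it flowers early, late or never, so I cannot drop chilling on that basis. Finnish origin is merely a hint.

I will propose a pilot, with known northern and southern plants alongside. Divisions will spend 0, 2, 10, 12 or 15 weeks in short days at 4–6 °C, then move together to 15–20 °C and 16 h. I will add a 20 h bench, since very long days might replace cold. Success there would only justify skipping storage under that lighting.

Over about 100 days I will note heading dates and headless pots. I must distinguish vegetative, elongating and generative tillers, cutting open doubtful ones, because nodes alone do not promise a head. I will tally main and side tillers separately.

If cold enables or improves heading at our daylength, I will choose the duration where dates and generative percentages plateau. Guidance here is thin and runs vary, so the class plants stay on cold storage until a repeat confirms the pilot.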